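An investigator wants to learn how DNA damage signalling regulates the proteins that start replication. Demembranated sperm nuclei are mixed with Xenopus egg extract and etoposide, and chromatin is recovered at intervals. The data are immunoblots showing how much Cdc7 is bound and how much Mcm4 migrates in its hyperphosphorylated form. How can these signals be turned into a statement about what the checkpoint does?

Most people would compare drug with vehicle and credit the checkpoint alone with whatever caffeine reverses. Tracing the origin of the bands shows why that falls short.

In a simple steady-state picture, Cdc7 phosphorylates Mcm4 with rate constant k, and PP1 reverses this with rate constant p. The shifted fraction is then k / (k + p). The checkpoint raises p by recruiting PP1, but k is normally so large that the fraction barely moves.

Etoposide present during sperm decondensation also lowers k. It traps incoming topoisomerase II, stunts the nuclei and reduces bound Cdc7 independently of the checkpoint. With k small, raising p matters greatly. Caffeine lowers p again, so the shift can return while the Cdc7 shortage persists. The loss therefore probably needs both changes, and isolating the checkpoint requires leaving k intact. The procedure follows from this.

1. Above all, let nuclei form first. Incubate sperm in extract at 23 °C, confirm assembly by microscopy, and add 300 µM etoposide or vehicle at about 30 minutes. Adjust for each extract, because replication follows shortly.
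2. Compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine. Collect chromatin 40, 60 and 90 minutes after sperm addition.
3. Measure nuclear size and probe for topoisomerase II, Cdc7, Mcm4 and PP1. Late addition should give normal nuclei, less trapped enzyme and more Cdc7. Verify separately that it activates the checkpoint.
4. Split the Mcm4 band into equal upper and lower halves. Percentage hyperphosphorylation is 100 × upper signal / total signal.
5. Assess rescue for each protein. A restored shift with low Cdc7 indicates checkpoint-dependent loss of phosphorylation alongside checkpoint-independent loss of kinase.

The link from poor assembly to Cdc7 loss is inferred, and other laboratories' findings vary, so test these predictions in your own extract. Where Cdc7 is already limiting, the checkpoint alone might suffice.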